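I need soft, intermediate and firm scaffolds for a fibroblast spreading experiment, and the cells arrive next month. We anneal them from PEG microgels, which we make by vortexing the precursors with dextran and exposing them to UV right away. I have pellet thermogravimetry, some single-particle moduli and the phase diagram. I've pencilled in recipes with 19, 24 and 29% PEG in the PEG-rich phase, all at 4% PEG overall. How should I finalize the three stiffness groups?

Your measurements come from droplets that gelled moments after mixing, probably with the phases still partly blended. Their polymer content therefore tracks overall PEG, P, and your three recipes could give much the same pellet despite their different equilibrium endpoints. You might then wrongly conclude that fibroblasts ignore stiffness.

First, spread P out, for example to 2.3, 3.7 and 5.2%, keeping each mixture clearly two-phase and mostly dextran-rich. Hold the time to UV short and fixed, as long waits concentrate the gels. Confirm that identically packed pellets give a roughly straight line against P, allowing an intercept.

Next, calculate the dextran-rich to PEG-rich volume ratio, VR = [(Pt − P)/(P − Pb)] × (1.0/1.1). Pt and Pb are the PEG concentrations of the PEG-rich and dextran-rich phases, and the last factor is their approximate density ratio. Add batches varying dextran at fixed P, then regress modulus on both P and VR. Expect stiffness to increase with P and decrease with VR.

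The evidence is modest and particle moduli are noisy, so test predictions on withheld recipes and confirm your groups by scaffold rheology before seeding.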